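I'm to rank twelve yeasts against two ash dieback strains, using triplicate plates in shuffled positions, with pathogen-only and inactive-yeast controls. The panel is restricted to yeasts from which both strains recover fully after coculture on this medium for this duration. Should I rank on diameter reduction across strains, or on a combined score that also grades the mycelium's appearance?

Shelf effects needn't trouble me, because positions are shuffled. What gives me pause is judging an opponent by the size of its victim. That misleads when some opponents kill and others only restrain, since dead growth still takes up space. With this fungus, a lethal yeast can look mediocre, possibly because lysis follows expansion.

But that requires killers among the candidates, and full recovery under these very conditions is the entry requirement for my panel. There is no hidden difference in survival for an appearance grade to pick up.

I'll rank on inhibition across strains. Before the controls reach the rim, I'll calculate 100 × (C − T)/C from control and coculture diameters, and favour yeasts that beat the inactive one against both strains.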